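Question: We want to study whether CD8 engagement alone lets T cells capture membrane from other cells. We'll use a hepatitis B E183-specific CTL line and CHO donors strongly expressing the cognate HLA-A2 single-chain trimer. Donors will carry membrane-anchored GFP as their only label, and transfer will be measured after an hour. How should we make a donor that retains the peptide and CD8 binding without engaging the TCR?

Best answer: People usually worry about dye leaching between cells, but your label is a membrane-anchored protein.

The harder problem is that you need total loss of one function from a minimally changed molecule. Minimal changes frequently give partial protection, which generous exposure can overwhelm. DNA methylated on just one strand is still substantially cut overnight by the methylation-sensitive enzyme Eco72I. The mechanism there is unknown, but the pattern is worth remembering.

Your modified trimer is the supposedly protected site, and a sensitive CTL will sample many copies. Any remaining recognition could drive membrane capture, which you would then misreport as TCR-independent.

Go with V152E, counted from the mature heavy chain's first residue. It eliminates activation of this line and also works for an unrelated specificity. Avoid the better-known K66A, which leaves recognition and can reduce surface levels although the peptide is covalently attached. Qualify bright, expression-matched clones in a three-hour coculture, where CD107a, IFN-γ and TNF should equal those with untransfected donors. To check CD8 function, put V152E in a nonstimulatory trimer, which should still boost responses to a little coexpressed wild-type agonist.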